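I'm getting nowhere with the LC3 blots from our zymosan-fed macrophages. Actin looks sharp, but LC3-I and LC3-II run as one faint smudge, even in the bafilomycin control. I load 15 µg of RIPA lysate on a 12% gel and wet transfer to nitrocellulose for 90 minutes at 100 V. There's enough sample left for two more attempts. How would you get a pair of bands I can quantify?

My best bet is that LC3 is poorly resolved on the 12% gel and then partly passing through the nitrocellulose. Actin is large enough to escape both problems. I'd change these together:

- Use a 15% or 4 to 20% gel, stopping before the dye front runs off. The bands run at about 16 and 14 kDa.
- Transfer to methanol-activated 0.2 µm PVDF at 100 V for 45 to 60 minutes, cold, with 20% methanol and no SDS.
- Load 25 to 30 µg if you can, freshly heated in reducing sample buffer. Aliquot the remainder, since LC3 tolerates freeze-thawing poorly.
- Incubate with anti-LC3B overnight at 4°C, starting at 1:1,000.

Before spending your samples, test this on fresh macrophage lysate with and without 100 nM bafilomycin for two to four hours. Put a second membrane behind the first, and shorten the transfer if LC3 appears on it. If the treated control is faint on both, replace the antibody. If the bands are strong but merged, use a 16% Tricine gel. If only your old samples fail, they have probably degraded, so lyse the next batch directly in hot SDS sample buffer.

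Quantify LC3-II against actin on unsaturated exposures, with and without bafilomycin. That's more reliable than the II/I ratio, because antibodies detect the two forms unequally.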